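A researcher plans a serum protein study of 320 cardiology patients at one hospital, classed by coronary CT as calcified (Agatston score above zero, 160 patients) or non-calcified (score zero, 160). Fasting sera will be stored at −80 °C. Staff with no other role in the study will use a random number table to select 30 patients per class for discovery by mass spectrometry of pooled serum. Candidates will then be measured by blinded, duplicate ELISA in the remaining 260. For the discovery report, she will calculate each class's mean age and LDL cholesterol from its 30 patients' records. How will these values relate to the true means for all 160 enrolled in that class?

Let's draw a box of 160 patients with a circle of 30 inside it, and ask what differs between circle and box apart from size. They share the same hospital, CT definition and records. Membership of the circle comes from a random number table used by uninvolved staff, so age, LDL and disease severity have no route into the choice.

Could our 30 still be clinically unusual by chance? The standard error of their mean is the standard deviation divided by the square root of 30, multiplied by about 0.90 because we sample without replacement from only 160. That gives about 0.16 standard deviations. To misrepresent a class substantially, say by half a standard deviation, we would need a draw three standard errors out, which happens only a few times in a thousand for a given mean. Smaller differences are expected, with no preferred direction.

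Now, do measurement errors really cancel? Statins may lower LDL, especially in the calcified class, and the hospital assay may have an offset. But we are comparing each subset with its own class, using the same recorded values, so these influences apply to both sides on average. Freezing, pooling and mass spectrometry never touch these numbers, because age and LDL come from individual records.

So her values will be unbiased estimates of the means for all 160 in each class, differing only by random sampling error. If we assume rough standard deviations of 10 years for age and 0.9 mmol/L for LDL, the standard errors are about 1.6 years and 0.15 mmol/L. About 95% of draws would land within roughly 3 years of the true mean age, and likewise within 0.3 mmol/L of the true mean LDL, about as likely above as below.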